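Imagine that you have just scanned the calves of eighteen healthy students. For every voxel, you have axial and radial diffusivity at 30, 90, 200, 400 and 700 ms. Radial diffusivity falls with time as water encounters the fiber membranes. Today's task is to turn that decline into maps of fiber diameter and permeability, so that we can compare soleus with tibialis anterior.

The random permeable barrier model judges restriction against free diffusivity, D0, so everything depends on that starting level. Axial diffusivity seems a natural substitute, yet it is probably about a tenth too high. The model explains the exaggerated drop with smaller, more permeable fibers.

So let the radial data set the level. Average them over a large region, and freely fit D0, membrane time scale τ and membrane density ζ. Find the cohort's ratio of D0 to mean axial diffusivity beyond 50 ms. Expect roughly 0.9, but verify it, because that figure comes from one scanner. Multiply each student's axial mean by your ratio to fix D0.

Now confine τ around the regional values, usually 350–750 ms, and ζ to 0.1–3. For each voxel, take the median best match across 100 random, noise-matched dictionaries of 1,000 curves. Diameter is 2√(D0·τ)/ζ.

Should realistic answers reassure you? Random parameters give those too, so check against random draws and your regional fits. And leave permeability uninterpreted. It equals √(D0/(4τ)), so at 1.6 µm²/ms our bounds allow only 23–34 µm/s.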